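"The neurons are missing in the adult fly, so they were missing while their neighbours grew." This reading of ablation with the death gene hid overlooks the days needed for killing and clearance. Dying cells possibly continue to influence their neighbours, softening the effect.

A similar mistake is possible with TgHoxa3-Cre, a mouse line for deleting genes in the fifth and sixth hindbrain segments. It spares the far end of the sixth, so neurons arising there stay intact and seem to originate elsewhere. Both tools leave a remainder that makes the target look less important.

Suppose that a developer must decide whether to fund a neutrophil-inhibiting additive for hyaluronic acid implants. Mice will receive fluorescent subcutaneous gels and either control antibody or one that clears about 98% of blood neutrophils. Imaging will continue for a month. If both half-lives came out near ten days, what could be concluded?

Match the parts before answering.

| Tool | What remains | Tempting error |
|---|---|---|
| hid | Uncleared cells and debris | The neurons barely influence their neighbours |
| TgHoxa3-Cre | Rear of segment six | The neurons arise elsewhere |
| Antibody | Neutrophils entering the gel | Other cells degrade it |

The developer risks cancelling a useful project. An earlier or broader driver helps in the first two cases, but here even a small remainder probably makes sufficient oxidant, so a different kind of test is needed.

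The only sound conclusion is that depleting circulating neutrophils did not appreciably alter degradation. Their role stays open, because eliminating the phagocyte oxidative burst virtually stops these gels from degrading. Before deciding, compare gp91phox-deficient mice with controls matched for sex and background. Also sample implants after irradiation and stem cell transplantation, during the plateau and at its end. Blocked degradation in the mutants, together with a restart on neutrophil return, would support a key role for neutrophils without excluding macrophages.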